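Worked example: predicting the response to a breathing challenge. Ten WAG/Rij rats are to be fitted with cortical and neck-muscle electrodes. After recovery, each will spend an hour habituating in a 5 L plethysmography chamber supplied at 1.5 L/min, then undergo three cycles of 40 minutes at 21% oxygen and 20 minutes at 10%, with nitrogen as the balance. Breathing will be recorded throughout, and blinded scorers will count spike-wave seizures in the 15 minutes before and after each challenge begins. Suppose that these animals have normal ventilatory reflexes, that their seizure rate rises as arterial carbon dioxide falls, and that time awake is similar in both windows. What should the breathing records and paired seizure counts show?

Low oxygen stimulates the carotid bodies, increasing ventilation and lowering arterial carbon dioxide. The chamber's time constant is about 3.3 minutes (5 L divided by 1.5 L/min), so oxygen nears 10% within roughly ten minutes, inside the scoring window.

Might hypoxia also provoke seizures independently of overbreathing? That would matter for assigning a mechanism, but it would push the counts in the same direction as falling carbon dioxide, leaving this prediction intact.

The records should show breathing rate and minute ventilation climbing over the first few minutes of each challenge, then recovering in air. With wakefulness similar, paired seizure counts should be higher after onset than before, across all three cycles.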